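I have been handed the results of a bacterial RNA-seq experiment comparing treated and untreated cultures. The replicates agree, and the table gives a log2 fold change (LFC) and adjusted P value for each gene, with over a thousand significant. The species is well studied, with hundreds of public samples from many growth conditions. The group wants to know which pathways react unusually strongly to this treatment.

I should rank each gene against how much it normally moves. Stress genes swing widely under almost anything, so raw fold changes would promote them and bury constrained metabolic genes. Shrinkage only handles replicate noise.

That means I first need each gene's transcriptional plasticity (TP) from the public samples, and their diversity is essential. After filtering and normalizing, I'll take each gene's mean and standard deviation of log2(RPKM + 1) and fit deviation against mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted deviation.

For our genes at adjusted P < 0.05, I'll fit log10|LFC| against log10(TP), handling up and down separately (span 0.5, degree 1). With residual e and that direction's mean fitted value m, my score is sign(LFC) × (10^e + 10^m).

Magnitude should correlate positively with TP beforehand and hardly at all afterward. Then I'll run preranked enrichment on both scores and raw LFC. Any advantage over Wald ranking is untested, so I'll show that too and get new hits confirmed independently.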